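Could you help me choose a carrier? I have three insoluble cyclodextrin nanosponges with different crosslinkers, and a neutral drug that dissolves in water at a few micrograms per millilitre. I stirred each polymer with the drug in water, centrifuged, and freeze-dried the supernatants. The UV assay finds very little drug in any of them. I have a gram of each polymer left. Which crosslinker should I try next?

Rejecting these polymers now would blame them for what may be a solvent problem. Water favours cavity binding but supplies hardly any dissolved drug, and your work-up discards whatever particles settle. Loading from ethanol and keeping the solid can give around ten times more.

First confirm that absolute ethanol dissolves your drug completely, and set aside any polymer that dissolves or turns sticky in it. Stir 5 mg/mL carrier with 10 mg/mL drug for 48 hours in the dark at room temperature. Filter, then dry the solid at 25 °C for about three days. Most of the drug will stay in the filtrate.

Extract 20 mg in 10 mL of a good drug solvent, with an hour's sonication and overnight stirring, and assay by UV. Report 100 × drug mass / carrier mass. Surface deposits count too, so compare with a matching physical mixture, looking for absent crystals, altered infrared bands, broader solid-state NMR signals and no release burst.

The evidence for this approach is narrow. Run water and 50% ethanol alongside, recover all solids identically, and let measured loading decide.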